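It is easy to misread extra free DNA on a binding gel as proof that an added compound weakens a protein's grip. The compound may merely keep DNA out of protein precipitates, so both routes increase the same band.

Pelleted Gag protein is just as easily counted as non-infectious virus-like particles. Mutants that build no recognisable particles can still pellet well, probably as aggregates on shed membrane. Neither band reveals where its material came from.

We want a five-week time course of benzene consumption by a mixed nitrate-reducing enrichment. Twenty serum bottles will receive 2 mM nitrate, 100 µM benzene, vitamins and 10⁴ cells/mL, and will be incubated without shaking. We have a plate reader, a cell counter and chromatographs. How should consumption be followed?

Any indirect readout with several sources risks overstating the source of interest.

- Nitrite corresponds to either band.
- Benzene oxidation corresponds to true release or assembly.
- Respiration on other donors corresponds to rescued DNA or shed aggregates.

A quick nitrite assay could therefore show consumption that hasn't started.

In these dilute cultures, roughly 0.5 mM nitrite and vigorous growth can precede benzene use, probably because other members consume vitamins first. Degradation arrives as nitrite accumulation slows, so no fixed conversion works. Follow benzene itself by gas chromatography, and measure nitrate and nitrite in the same bottles. Run uninoculated, benzene-free and vitamin-free controls alongside.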